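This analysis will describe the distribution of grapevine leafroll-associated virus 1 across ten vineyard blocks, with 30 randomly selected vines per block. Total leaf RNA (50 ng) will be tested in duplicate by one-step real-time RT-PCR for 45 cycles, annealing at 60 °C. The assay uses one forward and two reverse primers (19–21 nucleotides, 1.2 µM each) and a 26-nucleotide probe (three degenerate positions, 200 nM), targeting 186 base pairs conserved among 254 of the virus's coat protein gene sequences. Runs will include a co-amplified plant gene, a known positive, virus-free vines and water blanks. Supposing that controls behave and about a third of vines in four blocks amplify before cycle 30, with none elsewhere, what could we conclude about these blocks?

The viral RNA begins in the phloem, and the first place it can be left behind is the vine itself. Titre varies with leaf age and season, so sampling can miss a recent or uneven infection. Losses during extraction and inhibition by polyphenols come next, but serious ones would show in the plant gene. Positives appearing before cycle 30 have roughly a hundredfold or greater margin above a typical detection limit, so comparably sampled blocks are unlikely to appear negative through such losses.

In the tube, the target is accompanied by RNA from any other viruses in the vine, which raises the possibility that a relative supplies the signal. That would require both a forward and a reverse primer to bind at 60 °C, with a matching 26-nucleotide probe site between them. Other leafroll viruses have highly divergent coat protein gene sequences, and a second reverse primer and three degenerate positions accommodate far too little variation to bridge that gap. Conservation within this species does not imply conservation across species.

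Finally, amplified product could escape into other reactions. However, carryover would tend to give late, scattered signals and affect the blanks, whereas these signals are strong and confined to four blocks.

The supported conclusion is that grapevine leafroll-associated virus 1 infects roughly a third of vines in four blocks, with a 95% interval of about 17–53% for each. It was not detected in the other six, where zero of 30 puts prevalence below about 10% per block at 95% confidence, without establishing that they are virus-free.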